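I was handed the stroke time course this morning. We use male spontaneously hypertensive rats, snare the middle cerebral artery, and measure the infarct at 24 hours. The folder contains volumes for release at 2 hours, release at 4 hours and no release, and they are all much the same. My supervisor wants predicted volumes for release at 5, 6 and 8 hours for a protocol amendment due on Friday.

Extending the flat line would probably underestimate the 6-hour infarct, and so would any fit that levels off at the permanent value. Both assume that restored flow can only help or do nothing. My flat stretch shows that the benefit is gone, but it cannot tell me whether damage from reflow starts later.

For 6 hours I will enter our permanent mean multiplied by 1.5. Leakage through a damaged blood-brain barrier might explain such an excess, though that is unproven. I will mark 5 and 8 hours as unknown and request pilots, since I have no basis for drawing the curve there.

Even the 1.5 needs checking here, because support is slim and not every lab sees an overshoot. The pilot therefore needs 6-hour rats, fresh permanent controls and shams as well. I will match anesthesia and feeding, watch for reflow, and time every endpoint from occlusion onset. If late lesions come out larger, I will examine swelling and the shams before doubting the surgery. If they match, I will verify that the arteries reopened.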